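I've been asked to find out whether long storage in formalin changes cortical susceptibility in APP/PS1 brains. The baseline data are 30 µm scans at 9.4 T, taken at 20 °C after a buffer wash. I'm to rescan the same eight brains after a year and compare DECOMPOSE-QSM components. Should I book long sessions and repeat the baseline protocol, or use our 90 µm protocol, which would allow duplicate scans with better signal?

The second option changes the sampling scale along with the thing I'm testing, in a specimen full of tiny inclusions. Once an object is smaller than the sampling element, its signal gets mixed with its surroundings. A model that divides the mixture into two parts then has different input, and nothing guarantees that either part keeps its regional average.

My inclusions are plaques, mostly under 70 µm across and mainly diamagnetic. I might guess that opposing sources would cancel and both components would shrink, but this tissue doesn't behave that way. Between 30 and 90 µm, mean diamagnetic magnitude falls while mean paramagnetic susceptibility rises. Plaque dilution and poor sampling of plaque fields are probably responsible. Even perfectly preserved brains would seem to have lost amyloid signal and gained something like iron, and I'd blame the formalin. Duplicates would only reproduce the error.

So I'll book the long sessions and stay at 30 µm. I'll denoise the complex data and use the same echoes, about 3–15 ms, at both time points. If anyone wants the quick protocol for later work, I'll first crop k-space to 45, 60 and 90 µm at a fixed field of view and repeat the whole reconstruction to measure the shift. The storage comparison itself will use matched voxels only.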